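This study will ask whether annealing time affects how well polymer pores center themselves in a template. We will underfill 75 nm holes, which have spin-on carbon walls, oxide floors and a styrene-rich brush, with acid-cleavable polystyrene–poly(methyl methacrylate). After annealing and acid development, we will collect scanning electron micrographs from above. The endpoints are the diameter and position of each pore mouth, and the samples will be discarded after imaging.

**Analysis plan.** Holes prepared this way retain a polymer plug tens of nanometers thick beneath the pore, which matters when an etch must reach the floor. Here, both endpoints lie at the surface and nothing will be etched, so overhead images supply everything required.

We will fit outlines to each template rim and pore mouth, then calculate the mouth diameter and the distance between the two centers. We will summarize these values for each sample and compare annealing times directly from the top views.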